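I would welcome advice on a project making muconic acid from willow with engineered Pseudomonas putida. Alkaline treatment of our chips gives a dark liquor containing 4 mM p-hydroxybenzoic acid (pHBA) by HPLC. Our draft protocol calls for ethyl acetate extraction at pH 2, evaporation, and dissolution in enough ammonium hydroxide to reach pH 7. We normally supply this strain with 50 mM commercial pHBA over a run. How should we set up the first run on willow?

Matching the pHBA concentration will not match the two feeds. Commercial pHBA needs one equivalent of ammonia, but a crude wood extract can need around four because other acids come along. Your 50 mM feed could therefore carry 200 mM ammonium.

First, make a cleaner stock. Bring the liquor to pH 5.5 to hold back stronger acids, and extract with two equal volumes of ethyl acetate. Transfer the pHBA into plain water through many small washes, following it by HPLC. Concentrate the washes to about 75 mM and neutralize with a measured amount of ammonia.

Second, calculate the molar ratio of ammonium to pHBA. A value well above 1 calls for further purification or dilution. Predict culture ammonium by multiplying that ratio by the pHBA supplied and adding the net contribution from pH control.

Third, establish your own ceiling. The tentative figure of 100 mM belongs to Novosphingobium aromaticivorans, so measure your strain's conversion of commercial pHBA at increasing ammonium salt concentrations.

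Experience with this workup is slight and comes from poplar. Check recovery on a willow aliquot, then feed the culture gradually.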